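When are several results worth little more than one? Microbiologists may test a yeast's response to a toxin by lawn clearing, death staining and colony counts. All three register inhibited growth or death, so all three overlook cells that respond by elongating.

Evolutionary biologists may reconstruct an ancient protein several ways from one alignment. If it holds too few relatives, each version can date a mutation too early by merging separate later origins. In both cases, one limitation runs through every check.

Exercise.

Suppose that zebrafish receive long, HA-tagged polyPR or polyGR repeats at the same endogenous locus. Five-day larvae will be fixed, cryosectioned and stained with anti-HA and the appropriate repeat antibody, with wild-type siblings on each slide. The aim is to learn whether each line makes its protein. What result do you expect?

Solution. The two antibodies correspond to the three yeast scores, and the fixed specimen to the single alignment. Neither works without enough accessible epitope, so a shortage would make an expressing line look silent twice.

The analogy cannot say which protein is vulnerable. That knowledge comes from knock-in mice, where polyGR stains but long polyPR can escape both antibodies, possibly through conformation or low abundance. The nuclear staining of short, overexpressed polyPR is no guarantee. In fish, suspect the same outcome and check it.

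Run quantitative RT-PCR on sequence common to both lines, from an upstream exon junction to the tag. Homogenize unfixed larvae in RIPA with 2% SDS, sonicate, clear, and perform a sandwich immunoassay for each repeat, with wild type and the other line as controls. If only the lysate reveals polyPR, report it as expressed with unknown localization.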